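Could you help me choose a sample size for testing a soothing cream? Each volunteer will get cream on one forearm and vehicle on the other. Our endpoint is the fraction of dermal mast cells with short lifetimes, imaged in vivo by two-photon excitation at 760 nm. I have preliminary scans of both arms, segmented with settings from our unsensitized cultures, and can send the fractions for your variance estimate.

Check those fractions before calculating from them. In living dermis, short-lifetime cells give about 2.5 to 2.7 times as much light as long-lifetime cells, the opposite order to your cultures. Your segmentation may be losing long-lifetime cells, which inflates the endpoint and can distort its variance. Recruiting more people will not remove that bias.

1. Collect pilot counts from both groups at matched depths, deliberately including faint, granular cells in collagen gaps.
2. Holding power at one safe value, set exposure to pilot time × required photons / pilot photons, using binned counts from long-lifetime cells. Allow nearly three times what bright cells need, and lower the threshold to retain dim ones.
3. Repeat some fields with more exposure and a still lower threshold, until the fraction stops shifting.
4. Reacquire the paired scans and calculate the standard deviation s of the between-arm differences. To detect a difference d with 80% power at two-sided 5% significance, you need roughly 7.85s²/d² + 2 volunteers.

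Describe the endpoint as a lifetime shift, because it does not prove altered degranulation.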